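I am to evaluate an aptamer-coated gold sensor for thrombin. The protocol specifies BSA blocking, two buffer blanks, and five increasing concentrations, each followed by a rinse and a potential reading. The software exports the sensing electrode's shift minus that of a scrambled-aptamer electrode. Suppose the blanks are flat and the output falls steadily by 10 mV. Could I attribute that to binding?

I would be seeing one number made from two, and either could have moved. A wandering reference can draw a convincing curve. With the calcium dye Fura-2, unequal fading of two signals shifts their ratio without any change in calcium.

My fall could therefore be a climb in the scrambled control. Blocked nanobody controls can climb after meeting proteins that don't even remain attached, and nobody knows why. I can only suspect that of aptamers, but blanks without protein wouldn't exclude it. I might report sensitivity that the sensor lacks.

So I'll export both channels and see which follows concentration. If the control moves, I'll borrow the nanobody remedy for both electrodes: 10 nM lysozyme in 1× PBS, overnight at 4 °C. Lysozyme is positively charged and may stick to DNA, so I must confirm that thrombin still binds. If it interferes, I'll screen other dilute protein blockers for one that holds the control within blank variability and preserves the target response.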